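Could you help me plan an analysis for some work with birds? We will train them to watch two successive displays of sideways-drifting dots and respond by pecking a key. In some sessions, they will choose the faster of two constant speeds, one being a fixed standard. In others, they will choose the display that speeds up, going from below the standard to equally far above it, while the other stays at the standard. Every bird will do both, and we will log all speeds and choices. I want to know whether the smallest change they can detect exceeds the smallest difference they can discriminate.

The most important step is to put both tasks on the same scale. Your change is twice the speed difference between the displays. If each speed estimate carries equal, independent Gaussian noise, an equally sensitive bird needs a full change twice its ordinary threshold when it compares start or end speeds, and 1.41 times that threshold when it compares the changes themselves. Expect inflation of about that size from the obvious analysis, and check how your birds compare on both scales.

1. Call the standard V. Code change trials as d = end speed − V, and constant trials as Δ = test speed − V.

2. For each bird, fit accuracy against d and against Δ. Read both curves at the same level, such as 75% correct.

3. Calculate d/Δ at threshold for each bird, and estimate the overall ratio with a confidence interval. With equal sensitivity, the model predicts 1 for comparing start or end speeds and 0.71 for efficiently comparing changes.

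4. Present the full change, 2d, as a labelled second analysis. Should you want Weber fractions, you could divide both d and Δ by V. Dividing 2d by the starting speed would enlarge the mismatch further.

5. Treat a ratio near 1 as a lack of evidence for a deficit. It does not establish equal sensitivity, since a bird making poor use of the change could also score 1.

6. If you want to say which cue the birds use, add sessions in which base speed varies widely between the displays, and compare them with the fixed sessions. For a ratio near 1, my working guess would be start or end speeds, though I am borrowing that from what people probably do with looming motion. I would abandon it if the birds performed just as well once those speeds became unreliable.

Conclude that your birds find changes harder only if d/Δ is reliably above 1, since scoring cannot account for that cost.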